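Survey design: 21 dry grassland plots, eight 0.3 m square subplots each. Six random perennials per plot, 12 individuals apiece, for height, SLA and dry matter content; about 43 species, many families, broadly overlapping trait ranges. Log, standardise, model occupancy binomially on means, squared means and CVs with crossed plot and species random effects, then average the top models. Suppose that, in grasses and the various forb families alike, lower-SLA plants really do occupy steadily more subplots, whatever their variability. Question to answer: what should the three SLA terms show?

I'll start with the leaf, since its SLA has to survive collection. Once picked, it loses water, may roll if it is a grass, and respires a little of its stored carbohydrate while waiting for the scanner. Could that rearrange the species along the SLA axis? With ordinary moist storage and flattening, I would expect errors of roughly a few percent to a tenth, against differences among species that commonly reach twofold or more. Its cell walls and thickness were established over weeks, so the measured leaf still represents the plant in the plot. That might soften a slope slightly, but would hardly erase it.

Next I wonder whether ancestry could supply the pattern, with tough-leaved grasses filling subplots simply because they tiller. That would require families to separate along the trait axis and the trend to arise mainly between them. Here their ranges overlap broadly, and the relationship holds within grasses and forb families alike. Pooling should preserve it, while the crossed random effects handle repeated species and shared plots.

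Finally, I ask whether the other terms could borrow the mean's signal. Squaring a centred, roughly symmetric log SLA leaves little correlation with the linear term. The logit link already accommodates flattening near zero and eight subplots, although a steady decline need not be perfectly straight on that scale. CV may correlate somewhat with the mean, but it has little to add once the mean is included, and twelve plants estimate that mean reasonably well.

I therefore expect a negative coefficient for mean SLA, retained across the best models with high weight. The squared term should be small, probably with an interval spanning zero and no sign of an intermediate optimum. The SLA CV coefficient should also be near zero and weakly supported, even if it appears in a few of the top models.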